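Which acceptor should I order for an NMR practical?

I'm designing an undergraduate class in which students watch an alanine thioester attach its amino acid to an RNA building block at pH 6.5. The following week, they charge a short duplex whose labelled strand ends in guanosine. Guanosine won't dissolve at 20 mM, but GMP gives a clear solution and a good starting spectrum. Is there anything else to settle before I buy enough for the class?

Stay with guanosine and lower it to 2 mM, checking that it dissolves fully. You will need more scans, but GMP could leave your students hunting for almost invisible product peaks.

Although GMP looks more like a piece of RNA, its phosphate is a monoester that can carry two charges. That strongly suppresses acylation, most likely by making the diol harder to deprotonate. The last residue in your duplex has a diester with one charge, and diesters react about as well as bare nucleosides. You needn't protect the 5′-OH either, as it is barely touched here.

Use 200 mM thioester with a free amine in 0.5–1 M MES at pH 6.5. Leave the tubes at room temperature and collect spectra through at least the next day. Have students add the H1′ integrals for the 2′-ester, 3′-ester and bis-ester, then divide by those of all guanosine species.

Not every lab sees the same pattern, so rehearse with guanosine, GMP and your duplex before ordering.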